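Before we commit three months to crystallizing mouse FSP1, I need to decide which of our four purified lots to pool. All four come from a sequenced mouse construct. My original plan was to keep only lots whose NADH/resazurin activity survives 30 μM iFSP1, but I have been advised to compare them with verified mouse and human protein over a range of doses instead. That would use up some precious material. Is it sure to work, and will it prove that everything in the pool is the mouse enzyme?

It will show you how good mouse protein behaves in your assay, but it is not validated as proof of species. Your original rule would discard good lots, because iFSP1 inhibits purified mouse FSP1 in this assay, with an IC50 of roughly 13 μM against 0.3 μM for human. Expect all four lots to lose much of their activity at 30 μM.

Run the lots and both references at one enzyme concentration, kept well below the doses you will compare. Preincubate for 10 minutes with an iFSP1 series or matching DMSO, add NADH, and start with resazurin once absorbance at 340 nm is stable. Divide each initial slope by its DMSO control and fit against log dose across three independent runs.

Because you also want to establish species, check that the two references separate, trying a dose near 2 μM first. Expect the human enzyme to be the more inhibited. If they overlap, confirm species by intact mass instead. Then pool the active lots that follow the mouse curve, however much they lose at 30 μM.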